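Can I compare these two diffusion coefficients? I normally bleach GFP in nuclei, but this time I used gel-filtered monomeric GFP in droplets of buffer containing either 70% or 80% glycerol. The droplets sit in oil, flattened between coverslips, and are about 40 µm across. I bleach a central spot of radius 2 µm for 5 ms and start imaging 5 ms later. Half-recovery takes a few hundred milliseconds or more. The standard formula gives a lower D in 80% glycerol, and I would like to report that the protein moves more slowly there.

**Best answer:** Yes, the standard one-component fit suits this experiment.

Your usual nuclear measurements need more care. If a few percent of the molecules move slowly, they linger in the beam, bleach deeply and lower the fitted D even when the rest move as fast as ever. Labs disagree on whether free GFP has such a pool in nuclei, so there you would model the bleach timing and check the residuals for one.

Here, however, you have purified monomer in a uniform liquid, measured far from the droplet's edge. There is no chromatin or other structure to hold some molecules back, and glycerol slows them all alike. Your bleach and delay are also tiny compared with the recovery, so treating the bleach as instantaneous is reasonable.

Subtract background, normalise to whole-droplet fluorescence and fit one D per droplet. Look over the residuals as you would for any fit. Then compare the mixtures at the same temperature, with confidence intervals from independent preparations. You can read the lower D as slower diffusion in the more viscous liquid.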